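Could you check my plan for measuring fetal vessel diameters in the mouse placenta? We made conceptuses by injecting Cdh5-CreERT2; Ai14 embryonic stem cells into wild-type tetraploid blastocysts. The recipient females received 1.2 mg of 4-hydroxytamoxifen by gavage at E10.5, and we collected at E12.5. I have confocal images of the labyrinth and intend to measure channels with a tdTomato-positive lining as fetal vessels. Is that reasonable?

Yes, go ahead. A red lining misleads when trophoblast also carries the driver and reporter, as it does after natural mating. An E10.5 pulse then labels sinusoidal giant cells and syncytiotrophoblast layer I, though not layer II, so maternal blood spaces acquire red borders too.

Your trophoblast comes from the wild-type tetraploid host and has neither allele. The stem cells supply the embryo and extraembryonic mesoderm, including placental endothelium, so your red-lined channels are fetal vessels. Sample fields evenly across the labyrinth, measure each lumen across its short axis, and summarize by placenta.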